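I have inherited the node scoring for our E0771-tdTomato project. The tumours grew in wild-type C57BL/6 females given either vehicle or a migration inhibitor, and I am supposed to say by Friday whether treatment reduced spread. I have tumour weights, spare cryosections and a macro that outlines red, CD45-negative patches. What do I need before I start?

I cannot trust that macro yet. These mice have working immune systems, so follicular dendritic cells can hold tdTomato even without metastasis. Being CD45-negative, they would be counted in both arms and could hide a drug effect.

I will stain the spares for CD21/35 and IgD, remove red signal tracing CD21/35-bright meshes within follicles, and score the remaining intact, reporter-filled tumour cells blind. The weights will let me compare size-matched primaries. Since the evidence rests on one model, I will also tally the removed area to see its importance here.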